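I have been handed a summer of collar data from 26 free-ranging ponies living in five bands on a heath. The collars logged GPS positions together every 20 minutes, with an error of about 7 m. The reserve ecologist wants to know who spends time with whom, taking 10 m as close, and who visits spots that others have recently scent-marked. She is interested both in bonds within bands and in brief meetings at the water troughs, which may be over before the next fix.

What matters most is that I keep each pair's raw contact rate and check any reconstructed rate against it. I need positions between fixes to catch the trough meetings, but a track fitted to one pony need not pass through its fixes, and knows nothing about its companions. Two mares recorded 7 m apart could end up 12 m apart. Band-mates have so many contacts to lose that the losses could outweigh everything I gain.

So I will work in this order.

1. I will count raw contacts per pair per day.
2. I will fit a continuous-time movement model to each pony, predict on a shared one-minute grid, and see how far the fixes have shifted relative to my 10 m cutoff.
3. I will score position pairs as w = f(distance) × g(lag), with f equal to one within 10 m and zero beyond. Meetings use zero lag only. Scent visits use g = exp(−lag/T), with each direction kept separate. I must ask her for T, the mean lifetime of a mark.
4. I will collapse the minutes into 20-minute windows, since more time steps alone would inflate the totals. Letting any close minute count will not guarantee recovery, because neighbouring predictions tend to share the same offset.
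5. I will tally pairs gained, lost, increased and decreased, within and between bands, and look at predicted separations wherever the fixes showed contact.
6. I will repeat at 5 and 15 m and with other fits. Having no ground truth, I will also thin simulated tracks, including ponies walking together, to count missed and false contacts.

She will get the rare links and their locations from the predictions, with raw rates alongside wherever band-mates lose contacts. Modelling a band jointly might help, but I should treat that as untested.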